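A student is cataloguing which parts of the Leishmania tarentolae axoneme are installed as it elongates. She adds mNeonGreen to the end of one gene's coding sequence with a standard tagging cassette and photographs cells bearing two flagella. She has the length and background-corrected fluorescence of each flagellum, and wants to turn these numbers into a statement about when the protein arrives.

Fluorescence F equals length L times fusion density times brightness per molecule. With a fast-maturing fluorophore, that last factor roughly cancels, so R = (F/L)new ÷ (F/L)old compares fusion densities.

Extending R to the native protein assumes that tagging preserves timing. Yet C-terminal tagging can remove old-flagellum enrichment without mislocalising a protein, possibly through altered interactions or loss of the regulatory 3′ untranslated region. This rests on qualitative Trypanosoma brucei evidence and is not universal.

Therefore R ≈ 1 supports early native arrival only when reproduced with N-terminal mNeonGreen retaining that region, or with antibody staining of unmodified cells.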